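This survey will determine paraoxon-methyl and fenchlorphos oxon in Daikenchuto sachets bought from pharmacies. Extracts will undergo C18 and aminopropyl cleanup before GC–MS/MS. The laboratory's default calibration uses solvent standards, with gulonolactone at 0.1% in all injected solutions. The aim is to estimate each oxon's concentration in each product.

Because default calibration approximately halves both oxon results despite the protectant, we will first compare finished blank extract with solvent, each spiked at the residue limit and containing gulonolactone. Triplicate injections will alternate after routine standing. A background-subtracted extract response below 70% of the solvent response will rule out solvent calibration. We will then evaluate calibrants in blank extract, held as long as samples, although their effectiveness here remains to be shown. Survey quantification will begin when independent pre-extraction spikes spanning the reporting range give 70–120% recovery and relative standard deviation within 20%.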